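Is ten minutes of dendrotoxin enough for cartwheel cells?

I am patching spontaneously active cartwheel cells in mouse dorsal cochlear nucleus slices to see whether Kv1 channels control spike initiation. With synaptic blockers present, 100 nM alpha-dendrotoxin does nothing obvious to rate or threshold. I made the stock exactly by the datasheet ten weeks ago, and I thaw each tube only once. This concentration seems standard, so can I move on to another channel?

Not yet. Ten minutes at a nominal 100 nM means little unless the peptide is active, and carefully prepared frozen aliquots may weaken in less time than you have had yours. Thawing once does not exclude that.

Cut some cerebellar slices and apply the same batch through the same lines. Leave out your synaptic blockers and look for increased spontaneous inhibitory currents in Purkinje cells. If you see that, your existing recordings gain credibility. If you don't, you cannot date the failure, so redo them with a new vial and try to finish within four weeks. That figure is just one lab's retrospective observation, and your batch could be fine, which is why you test it.

Also, a real effect may not look obvious. Threshold might move down by as little as 1.5 to 4 mV, which sodium channel inactivation can erase if the cell depolarizes. Measure rate without holding current, then bring the voltage between spikes back to its predrug level. Compare averages of 50 or more peak-aligned spikes at 10 V/s. Move on once the toxin passes and your confidence intervals rule out a meaningful change.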